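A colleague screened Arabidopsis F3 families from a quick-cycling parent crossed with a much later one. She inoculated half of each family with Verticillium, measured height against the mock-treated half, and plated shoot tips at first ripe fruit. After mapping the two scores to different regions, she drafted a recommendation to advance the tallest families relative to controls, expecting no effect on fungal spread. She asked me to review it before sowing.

The recommendation could increase susceptibility to fungal spread while claiming to leave it unchanged. Different map positions do not rule out a correlation through development time. Late families can lose more height yet admit less fungus, leaving the best-looking families among the more colonised.

She should take days to maturity, D, from the mock plants, whose timing is undisturbed by infection. With relative height as H and colonisation as C, she should then multiply r(H,D) by r(C,D). Two moderately negative values predict about +0.3 between H and C, enough to tilt selection mildly the wrong way.

Next she should compute [r(H,C) − r(H,D)r(C,D)] / √[(1 − r(H,D)²)(1 − r(C,D)²)] and resample families for an interval. If little remains, development could account for the trend, although selecting on height alone would still carry the cost.

This direction is not established for every cross, so she should check it in hers and repeat in another season. Meanwhile, I recommend advancing families on both their plating scores and their height.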